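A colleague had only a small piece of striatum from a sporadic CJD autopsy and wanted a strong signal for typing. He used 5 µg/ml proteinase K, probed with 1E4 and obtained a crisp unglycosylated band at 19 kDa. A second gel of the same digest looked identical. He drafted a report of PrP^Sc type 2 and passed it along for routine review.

Matching the band to the standard sizes is what nearly anyone would do, reasoning that too little enzyme could only leave a fragment longer. With 1E4, that reasoning fails. Weakly digested type 1 can appear about 2 kDa too small, and predominantly protease-sensitive abnormal PrP can land in the same place. Rerunning the digest distinguishes none of these. The supporting evidence is slight, but his own controls can show whether the shift occurs in his hands.

He should amend the report to "type undetermined," listing the band, antibody and conditions. Next he should divide the remaining homogenate equally among 0, 5, 10, 25, 50 and 100 µg/ml digests, each lasting one hour at 37 °C, and blot with both 1E4 and 3F4.

The deciding lanes are those where identically treated type 1 and type 2 standards run true and non-CJD brain is clear, generally 50 µg/ml and up. His original call stands only if 19 kDa holds there with both antibodies. A move to 21 kDa points to type 1, while survival of both bands raises a possible mixture. Fading near 25 µg/ml with a negative 3F4 blot calls for further work, such as immunohistochemistry against non-CJD tissue and PRNP sequencing.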